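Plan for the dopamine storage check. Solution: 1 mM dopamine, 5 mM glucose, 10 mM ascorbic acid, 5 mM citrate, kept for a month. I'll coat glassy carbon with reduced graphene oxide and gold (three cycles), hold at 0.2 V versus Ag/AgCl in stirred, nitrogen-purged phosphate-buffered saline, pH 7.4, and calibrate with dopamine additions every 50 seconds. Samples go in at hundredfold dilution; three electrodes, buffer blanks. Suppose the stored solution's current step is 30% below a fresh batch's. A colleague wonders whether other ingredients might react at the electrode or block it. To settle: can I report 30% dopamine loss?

After dilution, the cell holds 10 µM dopamine, 100 µM ascorbate, and 50 µM each of glucose and citrate. Glucose oxidizes negligibly under these conditions, and citrate is essentially inactive and too dilute for serious blocking, which would affect both batches anyway.

Ascorbate, however, oxidizes readily on graphene and gold at 0.2 V, and fixed-potential amperometry adds its current to dopamine's. Both give two electrons and diffuse at similar rates, so ascorbate could supply roughly 90% of the fresh step. Even at a fifth of dopamine's sensitivity, it would supply two thirds. Buffer blanks and dopamine-only calibration will not remove it.

Ascorbate is also what runs out first in storage, since it consumes oxygen and reduces dopamine quinone back to dopamine. Losing roughly a third to a half of it would explain your whole drop with the dopamine intact. Purging the cell cannot undo that.

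You cannot report 30% dopamine loss. The likeliest reading is ascorbate loss with dopamine largely preserved. Measure dopamine by HPLC, or remove ascorbate with ascorbate oxidase in aerated buffer, then purge and measure promptly. Check that treatment with a dopamine spike and a dopamine-free formulation.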